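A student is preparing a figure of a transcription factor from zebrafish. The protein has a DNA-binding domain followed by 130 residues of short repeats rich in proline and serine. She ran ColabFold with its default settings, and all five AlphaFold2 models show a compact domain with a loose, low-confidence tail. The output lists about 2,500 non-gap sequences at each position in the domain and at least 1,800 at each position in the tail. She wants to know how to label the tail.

At least 1,800 sequences cover every tail position, and their importance follows from how the models arise. AlphaFold2 draws structural information from alignment columns, whose depth is their number of non-gap sequences. If MMseqs2 misses compositionally biased matches, repeat columns are nearly empty, and all five models can inherit the same artificial coil. That would call for a Jackhmmer search. Here the tail has at least 1,800/2,500, or about 70%, of the domain's depth, so the search succeeded. Keep the models and label the tail "predicted disordered", pending experimental evidence.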